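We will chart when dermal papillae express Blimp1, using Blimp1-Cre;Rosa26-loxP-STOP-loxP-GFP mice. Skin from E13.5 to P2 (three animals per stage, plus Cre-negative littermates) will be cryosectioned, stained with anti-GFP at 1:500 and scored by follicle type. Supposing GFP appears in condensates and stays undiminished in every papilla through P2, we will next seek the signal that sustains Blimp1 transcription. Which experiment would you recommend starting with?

The follow-up assumes that GFP reports current Blimp1 transcription, so the question is whether this reporter tracks the native gene. Even with a perfectly faithful Cre driver, it cannot do so over time. Once Cre removes the STOP cassette, GFP is driven from Rosa26 permanently in that cell and its descendants. Papillae derive from condensates, so a brief pulse of Blimp1 in the condensate would give undiminished GFP through P2, just as continuous expression would. Cre-negative littermates check background staining and leakiness but cannot separate these possibilities.

The result would show that papilla cells or their precursors had expressed Blimp1-Cre by the condensate stage. There may be no sustained transcription for a signal to explain.

Start by measuring endogenous Blimp1 with Prdm1 in situ hybridisation, supported by antibody staining, on sections from the same stages. Include a papilla marker and score by follicle type, since the follicle waves differ in age. Pursue a sustaining signal only for the stages and follicles in which the transcript actually persists.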